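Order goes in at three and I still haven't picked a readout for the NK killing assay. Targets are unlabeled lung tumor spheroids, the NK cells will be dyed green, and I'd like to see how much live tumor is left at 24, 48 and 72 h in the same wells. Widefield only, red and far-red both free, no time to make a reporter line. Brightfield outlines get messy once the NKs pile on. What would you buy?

I'd buy CellTrace Far Red to label the tumor cells, plus propidium iodide (PI) to mark dead cells in red.

- Label the tumor cells in suspension before forming spheroids, so the core is stained too. Start at 2 to 5 µM in PBS for 20 minutes at 37 °C, quench with complete medium and wash.
- Add PI at about 1 µg/mL with the NKs and leave it in, so you never need to wash.
- Measure the area that is far-red positive and PI negative, using green to flag NK clumps. Normalize to each well's time zero, then to tumor-only wells.

Treat this as an estimate of live tumor, since widefield superimposes live and dead cells. Avoid total intensities, because CellTrace lingers in debris and dying NKs also take up PI. Include NK-only and detergent-killed controls, and check that tumor-only spheroids grow normally and remain bright at 72 h, as division dilutes the label.

If your line divides too quickly to stay bright, shorten spheroid formation to two days. CellLight Nucleus-RFP with DRAQ7 is an alternative that needs only overnight transduction, though expression varies by line and fades over several days.

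If you must use spheroids that are already formed, try LysoTracker Deep Red instead of CellTrace. It accumulates in the living outer layers, so its total fluorescence can track viable tissue. Add 20 nM eight hours before imaging and leave it in. NK granules stain too and could obscure killing, so exclude green regions and validate against ATP first. CellTiter-Glo 3D with NK-only signal subtracted provides that check and is the fallback, but it needs one plate per time point.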